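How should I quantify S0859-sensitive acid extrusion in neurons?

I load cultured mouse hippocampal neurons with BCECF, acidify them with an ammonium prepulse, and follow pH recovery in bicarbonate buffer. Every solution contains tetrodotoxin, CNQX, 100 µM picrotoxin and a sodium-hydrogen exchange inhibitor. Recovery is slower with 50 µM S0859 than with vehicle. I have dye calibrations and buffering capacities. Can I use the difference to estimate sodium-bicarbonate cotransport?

Most people would start by subtracting the acid extrusion rate in S0859 from the rate in vehicle, and that is the right approach here.

That kind of comparison becomes misleading when the readout depends on GABA-A receptors, as network firing does, because 50 µM S0859 can abolish their responses within minutes. You have picrotoxin in every solution, however. Those receptors are already blocked in both groups, so their inhibition cannot account for your difference.

Convert the fluorescence ratios to pH, then measure the recovery slope at the same intracellular pH in each group. Matching pH matters because transport speeds up as cells become more acidic. Calculate flux as J = β_total × dpH/dt, including both intrinsic and bicarbonate buffering in β_total. The drug-sensitive component is J_vehicle − J_S0859, and dividing it by J_vehicle gives its share of recovery under your conditions.

Average within each independent culture before calculating a confidence interval. Report the result as S0859-sensitive acid extrusion, your pharmacological estimate of cotransport. You do not need additional receptor recordings.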